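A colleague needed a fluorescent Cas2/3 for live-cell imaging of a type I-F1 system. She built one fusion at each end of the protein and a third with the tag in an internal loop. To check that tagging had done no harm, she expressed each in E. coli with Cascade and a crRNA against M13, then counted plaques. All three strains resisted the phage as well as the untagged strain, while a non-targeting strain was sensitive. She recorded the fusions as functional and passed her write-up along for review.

Type I-F1 Cascade can suppress M13 plaques with no Cas2/3 present, so a fusion ruined by its tag could have passed this check. The non-targeting strain cannot expose that, since it loses binding and degradation together. She should transform her strains, plus one with targeting Cascade alone, with multicopy target and non-target plasmids separately. Interference is non-target divided by target colonies per microgram. Cascade partly interferes with plasmids too, so a fusion earns credit only for exceeding that baseline, with untagged Cas2/3 marking full function.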